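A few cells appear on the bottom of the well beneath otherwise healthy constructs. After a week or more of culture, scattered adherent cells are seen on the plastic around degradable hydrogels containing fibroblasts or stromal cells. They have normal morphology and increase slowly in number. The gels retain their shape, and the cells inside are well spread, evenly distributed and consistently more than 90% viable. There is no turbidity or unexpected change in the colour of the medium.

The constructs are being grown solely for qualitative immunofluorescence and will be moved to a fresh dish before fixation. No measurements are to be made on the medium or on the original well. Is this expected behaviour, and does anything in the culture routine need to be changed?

Yes, this is expected, and nothing in your routine needs to change. Fibroblasts and stromal cells migrate through degradable gels as they remodel them, and a few near the surface crawl out, attach to the plastic and divide. Others may have been left on the outside at casting. With intact gels, evenly distributed cells and viability above 90%, it simply reflects a healthy culture.

Escaped cells matter mainly when they contribute to a measurement on the medium or the whole well. Yours will be left behind when you move the constructs, so they won't affect the immunofluorescence.

Keep feeding as usual, then transfer and fix as planned. If a gel has become lightly attached by the outgrowth, ease a flat spatula under it while it is still submerged to avoid tearing the edge.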